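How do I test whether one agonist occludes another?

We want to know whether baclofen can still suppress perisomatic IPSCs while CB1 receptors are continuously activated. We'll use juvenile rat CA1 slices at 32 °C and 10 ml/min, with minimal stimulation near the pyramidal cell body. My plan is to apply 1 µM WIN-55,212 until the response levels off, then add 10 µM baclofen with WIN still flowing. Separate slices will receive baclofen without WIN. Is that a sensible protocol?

Best answer: Most people would bring WIN to a plateau and add baclofen on top, and that is the right experiment here.

Exposure length and recovery matter when WIN serves only to identify an input that must be back at baseline for the next drug. For that purpose, in slices run like yours, you would stop 1 µM WIN after 2 minutes and allow roughly 5 minutes of plain washout. Your question requires CB1 activation throughout the baclofen test, so washing would remove the very condition you are studying.

Record a baseline, let the WIN effect level off, and keep the inputs that respond to it. Add baclofen for 5 minutes at the same WIN concentration, and average minutes 3–5, counting failures. Calculate inhibition as 1 − (amplitude in both drugs ÷ amplitude in WIN alone). Then swap baclofen for 5 µM CGP-55845, still in WIN, to separate inhibition from rundown. Compare that fraction with the one from the same input type in your baclofen-only slices, and read a clearly smaller fraction as support for occlusion.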